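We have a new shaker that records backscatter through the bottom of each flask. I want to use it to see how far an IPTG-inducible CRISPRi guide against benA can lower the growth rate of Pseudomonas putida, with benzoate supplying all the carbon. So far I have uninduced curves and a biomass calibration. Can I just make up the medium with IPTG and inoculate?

Leave the IPTG out initially. Repression during lag may favor cells with weak knockdown, whereas dosing a growing culture can nearly halve the lowest rate reached. Convert backscatter to biomass and add IPTG once ln(biomass) starts climbing linearly. Biomass must still be below one eighth of its usual plateau, since existing enzyme needs about three doublings to thin out. Take the smallest sliding-window slope afterward and compare it with an induced non-targeting culture at matching biomass. Support for this timing is narrow, so also run one flask your original way.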